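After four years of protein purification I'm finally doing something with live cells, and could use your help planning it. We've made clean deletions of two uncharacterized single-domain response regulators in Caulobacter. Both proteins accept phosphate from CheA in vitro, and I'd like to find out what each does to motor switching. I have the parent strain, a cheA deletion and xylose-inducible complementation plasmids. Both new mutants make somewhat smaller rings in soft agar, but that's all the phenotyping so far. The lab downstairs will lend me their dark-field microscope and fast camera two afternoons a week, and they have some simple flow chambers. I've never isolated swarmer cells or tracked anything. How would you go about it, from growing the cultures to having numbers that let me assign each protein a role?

I'd track free-swimming swarmers, comparing reversal frequency and speed, since smaller rings can reflect altered switching, swimming or growth.

1. Grow all four strains in PYE at 30°C to OD660 0.3, recording doubling times.
2. For NA1000 derivatives, resuspend in cold M2 salts, add an equal volume of Percoll and spin at 15,000 g for 20 minutes at 4°C. Collect the lower swarmer band and wash twice. CB15 bands poorly, so track swimmers in unsynchronized culture instead.
3. Recover for five minutes in PYE at OD 0.02, load a BSA-blocked chamber and film without flow within 15 minutes, before they differentiate.
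4. Record 20-second movies at 20x and 100 frames per second, away from surfaces. Spend your first afternoon practicing on the parent.
5. Track with TrackMate, score abrupt turns and check twenty tracks by eye. Divide switches by tracked time, collecting 200 tracks per strain on each of three days. Days are your replicates.
6. Complement using 0.03% and 0.3% xylose for three hours, alongside empty vector.

Rare switching at normal speed, resembling the cheA deletion, suggests a motor-activating CheY. Increased switching suggests a phosphate sink or motor competitor. Normal switching points toward speed, development or gradient sensing. Then overexpress each without CheA, where a pure sink should have no effect, and test nonphosphorylatable versions for rescue.

If a mutant rarely switches but its protein otherwise looks like a sink, excess signal might be suppressing switching. That's only a possibility in Caulobacter, so test it by partly lowering CheA, which should restore switching only if the signal was too high.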